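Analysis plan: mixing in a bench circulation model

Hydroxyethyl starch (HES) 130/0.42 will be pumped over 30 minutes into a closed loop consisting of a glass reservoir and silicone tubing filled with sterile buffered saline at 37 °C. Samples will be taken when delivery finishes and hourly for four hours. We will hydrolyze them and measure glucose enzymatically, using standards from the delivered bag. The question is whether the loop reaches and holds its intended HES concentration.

Calibration against the bag fails when the sampled starch has a different degree of substitution from the standard. In an animal, cleavage and clearance produce that difference largely within the infusion period, making enzymatic results low from the first draw. This loop contains only saline, with no amylase or route of elimination. Its starch remains the same as the calibrator, so the usual assay is valid throughout.

1. Samples, a saline blank and bag dilutions will undergo identical acid hydrolysis and neutralization.
2. We will measure glucose enzymatically in duplicate, subtract the blank, and read HES concentrations from the standard curve.
3. The target concentration will be the delivered HES mass divided by the sum of the priming and infused volumes.
4. Each result will be reported as a percentage of that target and plotted against time.

Departures from target will prompt checks of mixing, pump delivery and evaporation. The enzymatic values will stand without a total-glucose assay or any adjustment for substitution.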